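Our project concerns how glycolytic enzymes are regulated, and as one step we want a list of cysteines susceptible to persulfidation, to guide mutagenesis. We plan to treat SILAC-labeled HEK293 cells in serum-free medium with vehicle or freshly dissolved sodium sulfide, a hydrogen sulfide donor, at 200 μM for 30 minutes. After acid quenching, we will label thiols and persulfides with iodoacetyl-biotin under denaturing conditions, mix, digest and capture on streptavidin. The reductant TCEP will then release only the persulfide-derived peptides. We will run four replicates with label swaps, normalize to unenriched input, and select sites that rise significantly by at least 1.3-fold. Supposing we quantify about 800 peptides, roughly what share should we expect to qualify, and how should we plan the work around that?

Each recorded value is a treated-to-vehicle ratio for a peptide released by TCEP. To qualify, a cysteine must gain persulfide in the cell, retain it until labeling, and add at least 30 percent to everything already released for that peptide in controls.

Loss during handling could erase a rise, but acid quenching and denaturing labeling limit this, and equal fractional losses cancel. Protein abundance and isotope bias could create a rise, but input normalization and label swaps cover both. None of these sets the expected yield.

Formation is more restrictive. A dose of 200 μM sounds sufficient to modify most sites, yet sulfide does not react directly with a reduced thiol. It needs an oxidized cysteine, such as a sulfenic acid or disulfide, or must first be oxidized to species such as polysulfides. Cytosolic cysteines are mostly reduced, and a fresh solution supplies little polysulfide. Mitochondrial sulfide oxidation provides some reactive sulfur, but gas escapes from the medium while thioredoxin and glutathione systems remove the product.

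The denominator also matters. Peptides quantified in both channels already have a control signal, from basal persulfide, nonspecific carryover or disulfide linkage to a captured peptide. Detection of 800 peptides therefore does not imply 800 responses. If true persulfide supplies a fifth of a peptide's signal, doubling it gives a ratio of only 1.2. With four replicates, many real changes near 1.3 will also miss significance.

The likely result is a distribution centered near one with a small responsive tail, although results with sulfide salts differ between labs. A reasonable planning figure is about 5 percent, or 40 peptides, with roughly 1 to 15 percent plausible. Confidence is fairly high that only a minority will qualify, and much lower in the exact share.

The work should be budgeted for a few dozen sites across the proteome, of which only a handful, possibly none, will lie in glycolytic enzymes. Because the aim is susceptibility, a parallel polysulfide arm is worth including to bypass the oxidation requirement, with mutagenesis beginning at sites that respond to both donors.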